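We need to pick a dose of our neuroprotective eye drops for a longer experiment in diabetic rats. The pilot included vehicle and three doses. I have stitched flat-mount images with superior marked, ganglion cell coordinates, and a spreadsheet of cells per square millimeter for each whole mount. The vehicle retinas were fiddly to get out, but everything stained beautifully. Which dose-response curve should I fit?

Recalculate the densities before fitting anything. Those awkward vehicle dissections may have lost more of the low-density periphery, which would inflate vehicle values and understate protection. Using total counts could exaggerate protection instead.

Close the relief cuts in software, register every mount by its optic disc and superior mark, and find the area preserved across all four groups. Divide each retina's cells within it by that area. Plot one value per rat against dose, and choose your curve and dose from that plot, remembering that it describes only the retained region.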